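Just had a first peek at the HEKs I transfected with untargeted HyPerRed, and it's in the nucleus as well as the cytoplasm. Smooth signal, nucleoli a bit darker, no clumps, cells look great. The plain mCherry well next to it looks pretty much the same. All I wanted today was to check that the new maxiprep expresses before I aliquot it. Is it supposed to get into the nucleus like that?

Yes, that's normal. Untargeted HyPerRed has nothing to keep it out of the nucleus, and at roughly 50 kDa it can pass through nuclear pores over the time it takes to express. Smooth signal in both compartments with darker nucleoli is just what you'd expect from a soluble fluorescent protein, as your mCherry well shows.

Your maxiprep expresses, so go ahead and aliquot it. Store the aliquots at −20 °C, labelled with the concentration and prep date, and keep a working tube at 4 °C if you'll be transfecting over the next few weeks.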